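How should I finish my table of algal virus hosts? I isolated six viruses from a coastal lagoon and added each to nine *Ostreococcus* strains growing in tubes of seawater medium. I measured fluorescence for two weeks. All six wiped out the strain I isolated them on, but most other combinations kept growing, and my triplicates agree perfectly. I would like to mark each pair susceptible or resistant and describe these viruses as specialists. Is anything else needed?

Test all the pairs in soft agarose too before calling anything a specialist. Strains that survive in tubes can clear on plates, and on less susceptible hosts liquid may miss something like half of the plate positives. That estimate rests on limited evidence, so measure the gap yourself. Triplicates cannot expose it, and neither can your isolation host, which will probably lyse either way.

Run both formats together, sharing lysate, starters, light and temperature. Keep the tubes, because occasional pairs lyse only there.

For plates, embed exponentially growing cells in 0.15% agarose medium, apply duplicate 3 µl spots, and score clearing on day seven as strong, small or turbid, or absent. For tubes, use about 10^6 cells and 10^7 particles per ml, and follow infected/control fluorescence for fifteen days.

Repeat disagreements with diluted lysate, since discrete plaques indicate propagation whereas a concentrated spot might clear without it. Also calculate ln(final/initial particle concentration), confirming rises by titration on the isolation host against a cell-free control.

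Tabulate plate lysis, liquid lysis and production separately. Call repeatable mismatches "assay-dependent" and double negatives "no detected lysis".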